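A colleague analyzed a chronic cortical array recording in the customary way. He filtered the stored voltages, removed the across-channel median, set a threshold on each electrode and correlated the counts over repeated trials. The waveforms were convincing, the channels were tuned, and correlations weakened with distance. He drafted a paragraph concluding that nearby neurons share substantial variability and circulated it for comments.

The conclusion is premature, because all three reassuring observations are compatible with contamination. Locally shared background survives median removal and can trip thresholds simultaneously on electrodes 400 μm apart. Those events enter both counts and raise their correlation.

He should measure how often each pair's crossings fall within ±0.5 ms, against a chance fraction of the other channel's rate multiplied by 1 ms. A broad excess calls for detecting spikes afresh on spatially whitened voltages.

To do so, he should multiply his preprocessed traces by W = E(Λ + εI)^(−1/2)Eᵀ, where E and Λ hold the eigenvectors and eigenvalues of the channel covariance and ε is a small stabilizer. He should note the times of events beyond 3σ, omit them from the unwhitened traces, and derive W again from that spike-free covariance. This second matrix is applied to the complete traces, with −6σ as a trial threshold.

The benefit is not well quantified, so his revision should show coincidences and correlations by distance under both pipelines. If he loses spikes, he must compare at equal rates, since that loss alone weakens correlations.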